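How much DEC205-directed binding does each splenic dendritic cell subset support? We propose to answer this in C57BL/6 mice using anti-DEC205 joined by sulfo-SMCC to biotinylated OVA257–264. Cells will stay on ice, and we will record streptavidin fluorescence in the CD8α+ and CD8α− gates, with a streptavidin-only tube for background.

Most people would subtract background and call the remainder DEC205 binding. But this peptide also binds the cells, so roughly:

Signal = background + receptor binding + peptide binding.

Subtraction leaves two terms. To expose the last, stain at 30 nM beside an isotype carrying the same peptide, and pretreat other tubes for 15 minutes with 100 µg/ml unlabelled anti-DEC205 or 15 µM free unmodified peptide. Expect only partial antibody blockade.

A genetic fusion with full-length ovalbumin eliminates the peptide term, while attaching CpG would introduce another. Make the measurement with the CpG-free fusion.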